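An inducible degradation tag is meant to reveal a protein's job by removing it on command. In the parasite Toxoplasma, however, such a tag combined with a fluorescent protein can impair a kinase beforehand, probably through bulk. Gliding is already poor, removal makes it no worse, and the kinase looks dispensable.

Now consider probes that crosslink a small molecule to its RNA targets. A built-in capture tag can collect enough unrelated RNA to hide the real target, probably because the tag or its linker binds RNA weakly. One attachment weakens a function and the other adds binding, but each contributes to the measurement.

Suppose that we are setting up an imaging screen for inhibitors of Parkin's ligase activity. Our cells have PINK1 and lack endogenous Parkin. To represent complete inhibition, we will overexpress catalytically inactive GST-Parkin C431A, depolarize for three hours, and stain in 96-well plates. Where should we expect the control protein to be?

Notice that we are predicting a fusion's behaviour from only one of its parts. Whatever contacts the other part makes will count too. Here GST forms dimers, so, like the capture tag, it supplies extra binding. And as in the parasite, the reference sample is no longer what we suppose. Expect it on mitochondria. We might conclude that translocation cannot report inhibition, and drop the screen.

Parkin ordinarily recruits more of itself by depositing ubiquitin for PINK1 to phosphorylate. GFP- or HA-tagged C431A therefore accumulates poorly. With GST it accumulates visibly, probably because molecules bound to the little available phospho-ubiquitin bring their partners. That multivalency is useful when you want to trap and image fleeting E2 interactions. For this screen, give both wild type and C431A an HA tag or monomeric GFP, and confirm that they separate, scoring over 100 cells in each of three experiments with vehicle controls.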